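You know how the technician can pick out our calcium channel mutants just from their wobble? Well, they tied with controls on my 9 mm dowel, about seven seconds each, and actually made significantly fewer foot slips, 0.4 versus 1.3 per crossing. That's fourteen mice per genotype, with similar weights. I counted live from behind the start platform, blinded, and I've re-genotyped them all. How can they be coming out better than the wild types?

My best bet is that the mutants are crossing in a way that prevents slips. Unsteady mice often drop their bellies, clamp their hindlimbs around a dowel and shuffle or pull themselves along. That can be about as quick as walking, and a paw that is already gripping the side may have little chance to slip. Controls walk upright and make the occasional misstep, so they score worse. With blinding, confirmed genotypes and similar weights, I would suspect the measure well before concluding that their balance is better.

The other candidate is your viewpoint. From behind the start platform, a low rump and swinging tail can hide the paws as the mouse moves away, so you could be missing more slips in mutants. Blinding would not protect you from that.

To tell these apart, film three or four mice per genotype from the side at dowel height, using a phone in slow motion and a mirror for the far side. Look for daylight under the belly, whether the hindpaws land on top, and whether they take distinct alternating steps. Count live from your usual position during the same runs. Hugging or dragging means a different strategy, while extra slips seen only on video mean a visibility problem. You may find both.

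If they hug, film the whole cohort for three crossings each, classify every trial as walk, crawl or fail, and make each mouse's fraction of attempts walked a main outcome. Also score the percentage of the distance covered with belly contact or clasping, plus the fraction of hindlimb steps placed correctly on top. Fix those definitions first. Some lines that crawl are slower and slip more, so check yours by comparing times and slips per step between crawled and walked trials. Report both, since using only walked trials can exclude your worst mice. If slips were simply hidden, scoring from video solves it. Since the wobble gives away the genotype, have someone who doesn't know the phenotype score coded clips.

If nearly every mutant crawls while controls walk, that is your result, so keep the 9 mm dowel. Try 12 and 6 mm dowels too, since the clearest difference may be on the middle one or the thinnest. For confirmation, add a flat beam about 12 mm wide or an irregular horizontal ladder, and use footprint analysis to capture stance width and stride variability.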